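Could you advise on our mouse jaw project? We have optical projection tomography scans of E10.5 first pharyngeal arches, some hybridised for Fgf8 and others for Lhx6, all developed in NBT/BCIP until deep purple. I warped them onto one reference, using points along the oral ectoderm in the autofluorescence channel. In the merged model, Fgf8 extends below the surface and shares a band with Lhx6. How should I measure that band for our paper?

Most people would threshold both channels and count shared voxels, but that would probably measure a mapping error. Dark precipitate blocks autofluorescence in the very ectoderm that supplies your landmarks. Although you might expect this to lift the signal outward, it tends to map inward, over the mesenchymal domain.

Section your Fgf8 specimens first, and see whether any stain lies below the ectoderm. For new maps, detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde. Fit a thin-plate spline to the anatomy of an unstained, stage-matched reference, check the fit, and apply it to the signal. Take the voxelwise median of about four or more arches per gene.

Also map two markers known to lie on opposite sides of the tissue boundary. Any band about as deep as their overlap is unresolved. Fluorescence should reduce the overlap, although the evidence is only qualitative, and it still won't let a warp separate touching layers. Claim shared expression only if sections or double labelling show it.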